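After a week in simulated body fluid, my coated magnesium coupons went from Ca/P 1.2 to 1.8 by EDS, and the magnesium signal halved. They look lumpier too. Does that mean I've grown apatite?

You've very likely grown a calcium phosphate layer, but those results don't yet show that it's apatite. The lumps and weaker magnesium signal both fit a deposit covering the coating. However, corroding magnesium raises the local pH, which precipitates calcium phosphate readily, and dissolved magnesium inhibits its crystallization. My best bet is amorphous or poorly crystalline material containing some magnesium and carbonate. EDS on a rough surface can't reliably distinguish 1.8 from hydroxyapatite's 1.67.

I'd check in this order, always against an unsoaked coated coupon:

1. Run X-ray diffraction, ideally at a grazing incidence of 1 to 2°. With copper radiation, scan slowly from 10 to 60° in two-theta and look for a new peak near 26° and a broad cluster around 32°. Magnesium itself reflects at 32.2°, so the first is more telling. A hump near 30° suggests amorphous material, while peaks near 18.6° and 38° indicate magnesium hydroxide. Calcite, which would inflate your ratio, appears at 29.4°.

2. Use infrared or Raman spectroscopy if diffraction is inconclusive. An infrared doublet near 560 and 600 cm⁻¹ supports apatite, whereas a single broad band suggests amorphous phosphate. In Raman, the main band sits near 960 cm⁻¹ for apatite and 950 cm⁻¹ for the amorphous form.

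3. Map a cross section by EDS, polished without water. This separates the deposit from your original calcium and phosphorus and reveals corrosion underneath.

For the next soak, take triplicates at 1, 3, 7 and 14 days at 37 °C, include bare magnesium, and keep the solution volume per area and renewal schedule fixed. Log the pH, since a rise past about 8 suggests corrosion is driving deposition. Rinse gently with deionized water and then ethanol so dried salts don't skew the analysis.

For now, you can report it as a calcium phosphate-rich deposit.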